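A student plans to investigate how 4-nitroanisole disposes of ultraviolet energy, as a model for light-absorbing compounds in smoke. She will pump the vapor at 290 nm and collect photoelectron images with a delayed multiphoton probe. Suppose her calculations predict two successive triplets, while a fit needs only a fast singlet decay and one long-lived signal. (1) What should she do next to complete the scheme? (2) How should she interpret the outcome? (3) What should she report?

(1) She should collect broadband transient absorption with the same 290 nm pump, in an alkane and an alcohol. Simply declaring the upper triplet too brief to detect is unsafe. In nitrobenzene excited at 267 nm, multiphoton imaging picks up the singlets yet misses a step lasting several picoseconds in solution. That makes a similar gap worth checking for in her compound, without proving there is one.

(2) If absorption reveals nothing further, a rapidly emptying triplet is still reasonable. Bands that drift or sharpen should first be fitted as cooling. If an extra band fades at the rate another grows, and neither changes shape, she should favor an unseen intermediate. She should then compute its ionization channels, since it might prefer a cation state her probe cannot access.

(3) She should report the singlet kinetics from imaging and list each solvent's times separately, because solution lifetimes do not carry over to isolated molecules. For now, she should describe the upper triplet as predicted but undetected and leave its lifetime blank.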